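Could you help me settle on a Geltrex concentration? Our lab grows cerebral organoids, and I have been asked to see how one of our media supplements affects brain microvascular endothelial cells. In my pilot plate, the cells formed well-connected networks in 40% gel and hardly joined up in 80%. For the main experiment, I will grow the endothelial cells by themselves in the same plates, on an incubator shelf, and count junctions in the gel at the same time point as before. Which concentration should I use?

Use 40%. A plate assay misleads when the gel is a floating droplet around an organoid. That droplet must survive shaking, and it delivers cells to the tissue as it degrades, so even 80% gel can give networks there. Your cells will grow alone in a stationary plate, and you will measure them in the gel itself. The pilot therefore tested the conditions you need. Keep the same gel lot, cell density and imaging time, run supplement and vehicle wells side by side, and compare junction counts across independent cultures.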